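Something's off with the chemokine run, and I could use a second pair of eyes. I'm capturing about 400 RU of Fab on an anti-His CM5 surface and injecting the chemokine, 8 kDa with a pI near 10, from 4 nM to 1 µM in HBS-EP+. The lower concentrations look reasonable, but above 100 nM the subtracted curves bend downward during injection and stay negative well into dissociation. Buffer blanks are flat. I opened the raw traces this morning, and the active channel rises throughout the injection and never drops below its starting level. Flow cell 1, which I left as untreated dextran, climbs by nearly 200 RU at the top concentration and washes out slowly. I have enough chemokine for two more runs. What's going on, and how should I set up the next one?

Your chemokine is sticking to the reference cell, and subtracting that signal creates the negative curves. At pI 10 it binds negatively charged dextran, and untreated flow cell 1 has more free carboxyls than the antibody-coated cell. Your specific signal can only reach about 65 RU, so 200 RU of background swamps it.

I'd set up the next run this way:

1. Couple anti-His to flow cell 1 at the same level as the active cell, with identical activation and blocking. This matters most. If you have an irrelevant His-tagged Fab, capture about 400 RU there too.
2. Raise NaCl to 300 mM total in both running buffer and samples to weaken the electrostatic binding. Salt can shift the affinity, so report it with your KD.
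3. Spend a little chemokine on a pilot, injecting 100 nM over both cells without your Fab. You want small raw responses and a difference within a couple of RU. If it still sticks, try 500 mM NaCl, then 0.1 to 1 mg/mL soluble carboxymethyl dextran, bearing in mind that this can bind chemokine and weaken the apparent affinity.
4. Run a threefold series from about 0.4 to 100 nM at 50 µL/min, with Fab-loaded blanks and one repeated concentration. Go higher only if the response isn't approaching saturation. Dropping 1 µM saves far more material than the pilot uses, and low-binding tubes will limit losses.
5. Add a 30 to 60 second wash with 1 M NaCl over both cells after regeneration, and check that both raw baselines recover.

If background persists, save the last run for a less charged CM4 chip, again with matched surfaces. Alternatively, capture a little biotinylated chemokine on streptavidin and inject the Fab, which takes the sticky partner out of solution. Treat your existing low-concentration fits as provisional, since those curves are probably oversubtracted too.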